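Dear colleague,

A hasty reader of a fluorescence anisotropy assay takes a higher signal to mean more target protein. The signal really reports how slowly a labelled probe tumbles, and DNA and RNA in a cell extract raise it too, probably through viscosity. An extract with no target can look positive.

A breeder can be similarly misled by Arabidopsis infected with Verticillium fungus. The least stunted families look resistant, yet can be the most colonised, probably because fast developers both keep their height and admit more fungus. The mechanisms are unrelated, but each score rewards something that nobody meant to measure. That brings me to your proposal.

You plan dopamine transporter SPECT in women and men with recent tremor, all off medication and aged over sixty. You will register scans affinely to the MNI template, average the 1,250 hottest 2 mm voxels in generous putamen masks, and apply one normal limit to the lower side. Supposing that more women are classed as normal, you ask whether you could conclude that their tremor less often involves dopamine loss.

Not yet, because women have smaller heads on average, and head size enters your ratio much as nucleic acid enters the assay. The striatum scales only as intracranial volume^0.4, so a small head enlarged to fit the template acquires an oversized striatum. Your fixed count skims its hottest core and overstates binding. Like those tall but heavily infected plants, some affected women could pass as healthy.

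You can correct much of this in the calculation. Find DET, the absolute determinant of each native-to-template affine, with voxel-size scaling removed. Expect values around 1.4, and larger ones for smaller heads. Use round(1250 × DET^0.6) voxels per side. Reprocess your normal scans in the same way and derive a new limit, since normal ratios fall by about a tenth. Some bias will remain, so believe the sex difference only if it survives among patients with comparable DET.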